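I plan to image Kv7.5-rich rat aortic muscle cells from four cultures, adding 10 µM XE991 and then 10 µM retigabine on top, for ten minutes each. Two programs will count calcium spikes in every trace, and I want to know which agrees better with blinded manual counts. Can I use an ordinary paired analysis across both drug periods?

An activator applied over an inhibitor makes me ask whether anything is being treated as fully off. Residual activity gets misread when that is assumed, as with Ai65F reporter mice, whose vessels can glow, for unknown reasons, without the enzyme meant to turn them on.

Your XE991 dose only partly blocks Kv7.5-containing channels, so retigabine can bring their current back above baseline, though it barely rescues Kv7.4. That can masquerade as an off-target effect. Results vary by lab, so anyone claiming a mechanism should check the extent of block.

Your question, however, concerns counting. Whatever starts or stops the spikes, both programs and the human scorer see identical traces. Go ahead with the paired analysis. Calculate each program's absolute error per trace, take the difference, and summarise it by culture.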